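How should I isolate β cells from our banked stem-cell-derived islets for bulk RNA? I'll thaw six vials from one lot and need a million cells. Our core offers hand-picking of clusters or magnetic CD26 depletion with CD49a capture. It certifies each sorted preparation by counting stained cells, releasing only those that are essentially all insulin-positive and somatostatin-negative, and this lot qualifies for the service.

Beads define cells by what binds, and binding can be less exclusive in unfamiliar material. One antibody to doubly phosphorylated myosin light chain, for instance, looks specific in native lysates yet detects a mutant carrying a single phosphate.

For that kind of error to affect you, a second population must go unrecognised in the product. In some labs, though not all, δ cells follow β cells through this sort and contribute their RNA, so the fraction needs an insulin and somatostatin check. Your core's release count is exactly that check, made on your own cells. Choose the magnetic sort and extract RNA as usual.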